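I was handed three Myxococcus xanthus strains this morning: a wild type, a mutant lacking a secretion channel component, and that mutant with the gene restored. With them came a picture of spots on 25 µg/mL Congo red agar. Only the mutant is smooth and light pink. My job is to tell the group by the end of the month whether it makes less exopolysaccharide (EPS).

A quick yes could mistake inhibited growth for missing EPS. Losing a channel component might weaken the envelope enough for Congo red to harm the cells, leaving less to stain. Restoring the gene would cure that too, so the rescue cannot decide it.

I need counts first. I'll plate triplicate tenfold dilutions on 1.5% agar with and without the dye for five days at 33°C. For each strain, I'll divide colony-forming units per mL on dye by those on plain agar. The wild type's ratio over the mutant's is the fold sensitivity.

I'll also spot the strains on separate 0.5% agar plates with calcofluor white (50 µg/mL) or trypan blue (20 µg/mL), checking that growth matches and that a known EPS-negative strain stains poorly.

If survival drops but both stains look normal, I'll report dye sensitivity with no detectable EPS defect, although a small change could escape me. If both are weak despite comparable growth, I'll report reduced EPS, along with any sensitivity I find.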